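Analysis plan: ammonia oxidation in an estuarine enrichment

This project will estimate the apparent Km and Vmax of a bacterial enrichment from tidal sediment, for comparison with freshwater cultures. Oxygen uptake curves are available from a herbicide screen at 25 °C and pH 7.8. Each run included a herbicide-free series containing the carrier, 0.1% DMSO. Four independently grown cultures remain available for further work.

Reference parameters will come from new curves measured without solvent. In ammonia-oxidizing bacteria, 0.1% DMSO can depress both Km and Vmax by about a tenth to a third even when growth is normal, apparently more in Nitrosospira multiformis than in Nitrosomonas europaea. Using the carrier series could therefore create a false habitat difference. Because laboratories disagree and enrichments may behave differently, we will measure the effect directly and apply no borrowed correction.

Each culture will be washed and split into solvent-free and 0.1% DMSO portions, assayed together through saturation at constant pH, temperature and salinity. Each curve will receive its own Michaelis–Menten fit, with Km expressed as total ammonium.

For each parameter, we will calculate d = ln(DMSO estimate/solvent-free estimate) within cultures. The 95% ratio interval will be exp(mean d ± t × SD/√n), with n − 1 degrees of freedom.

Archived controls will qualify for reuse only if both intervals lie inside our chosen tolerance of 0.90 to 1.10. Neither a nonsignificant difference nor unchanged Vmax/Km will suffice. Solvent bias will be reported separately from the reference means and their confidence intervals.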